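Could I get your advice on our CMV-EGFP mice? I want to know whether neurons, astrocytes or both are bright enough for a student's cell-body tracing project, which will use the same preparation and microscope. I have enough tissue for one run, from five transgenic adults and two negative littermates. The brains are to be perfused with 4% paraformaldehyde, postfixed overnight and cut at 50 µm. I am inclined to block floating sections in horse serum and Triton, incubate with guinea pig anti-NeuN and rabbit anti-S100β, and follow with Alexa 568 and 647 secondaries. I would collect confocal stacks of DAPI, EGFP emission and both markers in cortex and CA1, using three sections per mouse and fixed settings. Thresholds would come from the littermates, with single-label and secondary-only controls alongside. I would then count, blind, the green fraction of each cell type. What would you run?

Your design measures what the student will depend on, which is native EGFP fluorescence after this fixation on this microscope. Paraformaldehyde may dim the signal, and an anti-GFP antibody would probably reveal more cells, but amplification would overstate what the student can see with the same preparation. CMV-driven expression can also be patchy and differ between cell types, so a low green fraction would be a useful answer. Five animals and two regions should reveal any large inconsistency.

Autofluorescence could make dim cells look positive, particularly lipofuscin in adult neurons, but identically processed negative littermates give you the appropriate threshold. Bleed-through is covered by the single-label controls, and your red and far-red secondaries leave the green channel free. Guinea pig and rabbit primaries are a sensible pairing, and neither requires an anti-mouse secondary that would pick up endogenous immunoglobulin.

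I would be a little more alert to green processes wrapping an unlabeled soma, especially in the packed CA1 pyramidal layer. Confocal stacks with DAPI and a cell-body marker should let you distinguish a filled cell from a bright surround, and the same images will show whether its outline is traceable. S100β labels some oligodendrocyte-lineage cells, but I doubt they would change a broad verdict on astrocytes in these gray-matter regions. Antibody penetration may weaken toward the middle of a 50 µm section, although floating incubation with Triton is usually adequate. Because your denominator is marker-positive cells, that would mainly reduce the number counted.

I would run it exactly as you have described, with EGFP unamplified, and give the student whichever cell type proves consistently bright across the five mice.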